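# Check inhibitory phosphorylation before calling a residue necessary for binding

When you map a binding motif by mutation in cells, an alanine substitution can abolish binding indirectly by raising phosphorylation at a distant inhibitory site. Reading lost co-immunoprecipitation as a lost contact can then make a residue look essential for binding when it is not.

This happens with human GEF-H1 overexpressed in HEK293T cells. S399A raises phosphorylation at the inhibitory site S886 and abolishes detectable IKKε binding. The S399A/S886A double mutant binds IKKε, so S399 is not essential for the interaction.

## Why it happens

S399A loses binding at least partly because S886 phosphorylation rises. One possible explanation for the rise is that S399 helps recruit a phosphatase; another is that it keeps a kinase away. S886A also increases IKKε binding when S399 is intact, so some of the rescue could be compensation for a weakened contact or altered fold.

## What to do

If your protein has a known inhibitory site, test each motif mutant with that site both intact and unphosphorylatable.

1. Run wild type, the motif mutant, the inhibitory-site alanine mutant and the double mutant in one co-immunoprecipitation experiment.
2. Blot the precipitates for bait, partner and inhibitory-site phosphorylation, using a site-specific antibody.
3. Compare single mutants with wild type, and the double with the inhibitory-site mutant, relative to precipitated bait.

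## How to read the result

- If phosphorylation rises and the double binds as well as the inhibitory-site mutant, the loss points to regulation.
- If rescue is partial, the residue is not essential but may still contribute to binding.
- If binding returns but the motif mutant shows no rise in phosphorylation, suspect compensation for a separate defect.
- If binding does not return, a lost contact, misfolding or another regulatory site all remain possible.

## How far it reaches

Don't assume that the effect carries over to other proteins, other cell types, endogenous expression or substitutions at residues other than serine. Use the same four-way comparison to check in your system.

## When single mutants are enough

A single mutant that still binds well already shows that the residue is not essential. The double is also unnecessary for fragments lacking the inhibitory site and for purified proteins that stay unphosphorylated, where phosphorylation at that site cannot explain lost binding.

## The decision

When a motif mutant loses binding in cells and carries a known inhibitory site, measure that site's phosphorylation and test the double mutant. If binding returns, even partly, do not call the residue essential for binding.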